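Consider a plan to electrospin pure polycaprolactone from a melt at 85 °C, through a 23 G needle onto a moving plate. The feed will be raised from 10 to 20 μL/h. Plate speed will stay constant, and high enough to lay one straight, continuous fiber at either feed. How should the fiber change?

Thermal decomposition is the usual first concern, but 85 °C is far below the temperature at which this polymer decomposes.

The prediction involves extending a familiar trend to a new rate, which can fail when competing processes exchange control. Ethyl cellulose in aqueous ethanol, for example, gives its thickest fibers near 20 mL/h, then thinner, porous ones from a steady jet at 100–150 mL/h. Its recovery probably depends on flow outstripping evaporation at the tip, and solvent loss in flight may precipitate the polymer.

Both processes require a solvent, and a pure melt has none. It solidifies by cooling, and all the material delivered ends up in the fiber. The ordinary mass balance therefore applies. Twice the volume laid along the same length doubles the cross-sectional area. Run the two feeds as planned, and expect solid fibers about 1.4 times as wide at the higher one.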